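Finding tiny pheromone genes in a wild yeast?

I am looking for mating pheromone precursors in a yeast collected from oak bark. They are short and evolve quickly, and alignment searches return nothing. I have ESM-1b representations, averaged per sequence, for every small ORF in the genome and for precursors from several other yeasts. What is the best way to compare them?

An averaged embedding has both a direction and a magnitude, and cosine compares only direction. That may be why it can lose a distant relative among a genome's ORFs, whichever query you try. Use Manhattan distance, Σ|qᵢ − xᵢ|, on the raw vectors and read from the lowest value upward. An empty cosine list tells you little about absence. This advice comes from microcins, and reports are inconsistent, so hide a known precursor among all your ORFs, query with the others, and keep a metric that puts it in the top five.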